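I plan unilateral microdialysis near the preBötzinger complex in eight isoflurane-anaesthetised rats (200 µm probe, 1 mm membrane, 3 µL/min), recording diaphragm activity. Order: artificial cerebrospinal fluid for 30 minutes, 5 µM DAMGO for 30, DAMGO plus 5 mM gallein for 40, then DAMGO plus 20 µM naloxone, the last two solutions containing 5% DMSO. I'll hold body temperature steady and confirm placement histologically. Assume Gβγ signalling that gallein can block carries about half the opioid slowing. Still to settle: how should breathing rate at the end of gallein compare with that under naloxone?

DAMGO should slow breathing through µ-opioid receptors. Gallein removes only the Gβγ-dependent share that it can block, whereas naloxone at 20 µM should displace 5 µM DAMGO and remove nearly all of its effect.

The solvent deserves attention because 5% DMSO is roughly 0.7 M and can affect membranes, water balance and excitability. Tissue exposure will be considerably lower, however, since only a fraction crosses this small probe and it is then diluted and cleared on one side of a bilateral network. More importantly, both solutions being compared contain it, so a steady solvent effect largely cancels. To erase the expected ordering, DMSO would have to cause additional slowing between the last two periods equal to half the opioid effect, which is unlikely. It could shift both rates somewhat relative to the solvent-free baseline, so a DAMGO plus vehicle time course would refine the exact fraction reversed.

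Gallein itself is a polyphenolic dye with limited aqueous solubility, so some could precipitate or adsorb to tubing. The millimolar supply and 40-minute perfusion allow for substantial delivery losses, provided the solution remains free of precipitate. Underdelivery would widen the gap from naloxone, and gallein lingering into the final period would not prevent receptor blockade.

Breathing should therefore be slower at the end of gallein than under naloxone. Gallein should restore about half of the lost rate, and naloxone should bring it close to baseline. For illustration, if DAMGO lowers the rate from 100% to 70%, it should reach roughly 85% with gallein and approach 100% once the naloxone response has plateaued.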